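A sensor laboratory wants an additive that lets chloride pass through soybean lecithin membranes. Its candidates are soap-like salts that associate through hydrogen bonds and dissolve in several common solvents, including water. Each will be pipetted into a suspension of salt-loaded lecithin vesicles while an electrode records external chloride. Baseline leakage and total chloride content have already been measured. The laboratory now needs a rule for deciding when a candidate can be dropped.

Blank-corrected efflux depends on both delivery to the membrane and transport within it. Zero efflux therefore cannot identify which failed, and self-associating salts active from DMSO can appear inert from plain water. It follows that you should default to 5 mM DMSO stocks, added directly, and repeat aqueous negatives that way before dropping anything. The rule is provisional: laboratories report mixed outcomes, and, for reasons unknown, 95:5 water/ethanol can equal DMSO in pH-gradient measurements. Test these solvents side by side with identical vesicles and doses, and specify stock solvent and concentration.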